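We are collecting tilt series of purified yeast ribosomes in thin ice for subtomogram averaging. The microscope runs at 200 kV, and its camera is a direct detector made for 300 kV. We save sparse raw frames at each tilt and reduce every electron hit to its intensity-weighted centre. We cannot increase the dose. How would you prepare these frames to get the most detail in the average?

Recount the hits according to size. Keep sub-pixel centroids for those under five pixels, and for the rest add 1/N to each of the hit's N pixels. In large hits, faint charge, probably backscatter, displaces the centroid from the entry point. The brightest pixel is a safer position, but even sharing better suppresses the fine-scale noise from misplaced electrons. Then repeat processing from motion correction. Expect a modest gain at 200 kV. Support comes from single-particle work on one detector model, so check the cutoff and benefit using your own half-map correlations.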